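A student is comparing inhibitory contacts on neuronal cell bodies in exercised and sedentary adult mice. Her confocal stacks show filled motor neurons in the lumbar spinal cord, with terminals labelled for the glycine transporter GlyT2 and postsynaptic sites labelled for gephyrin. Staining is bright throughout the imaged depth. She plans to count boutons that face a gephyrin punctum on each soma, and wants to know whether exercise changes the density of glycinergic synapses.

She should count the bouton and gephyrin pairs as planned.

**When would that rule mislead?** It undercounts on neocortical pyramidal somata, where perhaps a fifth to a third of GABAergic synapses lack detectable gephyrin. Reports vary, so workers there should check against receptor staining.

**Does that concern apply here?** It does not. These are spinal glycinergic synapses, whose receptors depend on gephyrin for clustering, making it a dependable marker.

**What should she report?** She should divide pairs by somatic surface area, average within each mouse, and compare the groups using animals as replicates.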